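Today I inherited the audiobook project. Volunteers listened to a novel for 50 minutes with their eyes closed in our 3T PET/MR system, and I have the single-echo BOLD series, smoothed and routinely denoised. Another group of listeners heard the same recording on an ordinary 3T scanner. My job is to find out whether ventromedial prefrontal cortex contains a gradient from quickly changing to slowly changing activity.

Any gradient I find could simply track distance from the sinuses. My instinct says dropout adds white noise and shortens autocorrelation, but after smoothing, the poorest voxels may actually look slowest. Motion regression does not reliably fix that.

So alongside each voxel's autocorrelation decay time, I need its temporal signal-to-noise ratio: tSNR = temporal mean / temporal standard deviation, using the mean from before denoising. I will plot one against the other. Reports from different labs conflict, and this plot will tell me whether our system shows the negative slope.

Within each cohort separately, I will fit decay time = intercept + slope × tSNR across voxels and subtract the prediction. Then I will correlate the two leftover maps. I will only claim a gradient that appears in both, and even that could reflect a shared anatomical artifact.

Auditory cortex can be my reference, with voxels matched on tSNR. I will also rerun with different smoothing and filtering, bearing in mind that a high-pass filter can remove slow responses to the story.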